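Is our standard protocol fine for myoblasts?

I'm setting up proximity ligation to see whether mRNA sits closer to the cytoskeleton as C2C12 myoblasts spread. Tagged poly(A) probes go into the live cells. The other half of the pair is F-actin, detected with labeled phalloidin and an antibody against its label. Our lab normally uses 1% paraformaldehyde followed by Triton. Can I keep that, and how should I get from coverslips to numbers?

Best answer: Each punctum forms when antibodies on the probe tag and the filament label lie close enough for the DNA strands on the detection reagents to support ligation and amplification. The count therefore depends on both proximity and how well detection works after fixation.

With probes hybridized in live cells, you fix to suit the protein. When that protein is vimentin, paraformaldehyde can cost you puncta despite normal staining, and methanol followed by acetone is the better starting point. You are detecting actin through phalloidin, whose binding is disrupted by methanol fixation. Keep your usual protocol.

1. Return the myoblasts to growth medium for 15 minutes after delivering the probes.
2. Fix for 10 minutes in 1% paraformaldehyde in PBS.
3. Permeabilize for 5 minutes in 0.2% Triton X-100, wash, and apply your phalloidin.
4. Titrate the antibodies on the ligation signal, beginning two- to twentyfold more dilute than you would for immunofluorescence. Then ligate and amplify according to your kit.
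5. Process two controls alongside the samples. One gets probes without the tag, and the other has its actin depolymerized before fixation.
6. Collect stacks through entire cells at each spreading time. This matters because rounded cells are much taller than flat ones.
7. For each cell, divide the number of puncta by the RNA probe volume. Also work out what percentage of the probe volume overlaps ligation signal.
8. Check that untagged probes give about 0.2% overlap or less and that depolymerization removes nearly all the signal. Then compare your time points and repeat with fresh cultures.

For F-actin, overlap somewhere around 20–70% is plausible, although that guide comes from other cell types. Labeling is deliberately incomplete, so use your values to compare stages of spreading. They do not give the absolute fraction of mRNA bound to actin.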